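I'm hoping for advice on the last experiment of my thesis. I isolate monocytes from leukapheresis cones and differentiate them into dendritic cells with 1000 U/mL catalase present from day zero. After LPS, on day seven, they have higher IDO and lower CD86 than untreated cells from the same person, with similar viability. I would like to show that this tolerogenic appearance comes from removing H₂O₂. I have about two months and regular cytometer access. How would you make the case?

Design the experiment so that it can reveal either too little or too much oxidant inside the cells. After a week with catalase, I would expect their oxidant signal to be up by something over half, even with medium peroxide down by about a third. They seem to step up their own production, so a simple comparison with untreated cells cannot tell you which change matters.

Build everything around one plate. Divide each donor's cells into catalase and no-catalase halves, and divide each half among vehicle, MitoQ (a mitochondrial antioxidant) and DPI (an NADPH oxidase inhibitor). Pilot doses around 20 nM and 10 µM respectively, keeping only those that lower the oxidant signal and spare the cells.

Harvest within the first day and again on day seven, as some responses, including LDL uptake, appear early. Use Amplex UltraRed plus peroxidase on the medium to prove that the enzyme is active. Use CellROX on the cells, with an unstained tube for every condition. Take that tube's median off the stained median, and report the treated-to-untreated ratio per donor. Don't discard a run because the catalase cells are brighter.

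Then read IDO and CD86, which give you the central result. If suppressing intracellular oxidants brings IDO down and CD86 up in catalase cultures, the phenotype probably depends on increased oxidants. If it pushes them further, or makes control cells resemble treated ones, depletion is the better explanation.

Use your second month for feedback and specificity. These cells tend to take up extra LDL, which may keep oxidants elevated, so block uptake and repeat the CellROX and marker stains. Run a dilution series of anti-LRP1 or anti-LDL-receptor antibody in both halves, since 10–15 µg/mL can itself reduce control CD80/CD86. Finally, see whether glutathione peroxidase gives a similar, perhaps smaller, effect, and add inactivated catalase and endotoxin checks.

Keep the thesis wording modest. My expectation has only slender support, and compensation for lost peroxide has not been demonstrated. CellROX is a general oxidant probe and DPI hits mitochondrial flavoproteins too, so claim neither a particular molecule nor a source.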